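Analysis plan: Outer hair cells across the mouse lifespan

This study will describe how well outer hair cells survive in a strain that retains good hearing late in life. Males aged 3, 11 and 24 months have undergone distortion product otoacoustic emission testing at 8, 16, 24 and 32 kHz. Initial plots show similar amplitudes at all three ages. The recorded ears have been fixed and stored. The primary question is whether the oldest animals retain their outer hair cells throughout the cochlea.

Survival will be determined histologically, because emissions can remain stable even where most outer hair cells are missing. Sampling will span apex to base and include every tested frequency place, since loss may start apically.

In whole mounts labeled for actin and myosin VI, we will count outer hair cells per 100 micrometers. Percent survival will equal 100 × older density / mean three-month density at the same location. Low counts accompanying normal emissions will prompt checks of mapping and adjacent fields, and will stand if confirmed. Uncounted regions will be reported as having unknown survival.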